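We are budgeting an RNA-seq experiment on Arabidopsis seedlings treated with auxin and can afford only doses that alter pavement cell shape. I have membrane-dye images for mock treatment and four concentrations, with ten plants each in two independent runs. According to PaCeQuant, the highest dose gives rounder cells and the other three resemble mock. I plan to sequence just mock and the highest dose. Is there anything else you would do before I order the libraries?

Hold the order until you have measured the lower doses from cells picked independently of PaCeQuant. Rounder cells tend to segment readily, whereas enlarged, elaborate ones can vanish from the output. A dose that promotes lobing could therefore look inactive, however many cells you process.

Have someone mask the treatments. In ImageJ, run a line between opposite corners of each field and outline each complete, sharp cell along it, aiming for 60 to 100 per treatment in each run. Obtain area, solidity (area over convex hull area) and circularity (4π × area / perimeter²). Lower ratios usually mean stronger lobing.

Now superimpose the automated boundaries. Are the lost or divided cells in your sample larger or more lobed than the rest? Asking within the sample matters because the line itself favors big cells. This failure is not widely documented, so your doses may really be inactive.

Compare each dose with mock at the plant level. Let your outlines govern the order if losses track shape or the methods disagree, and discard a dose as inactive only when their confidence interval excludes a worthwhile effect.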